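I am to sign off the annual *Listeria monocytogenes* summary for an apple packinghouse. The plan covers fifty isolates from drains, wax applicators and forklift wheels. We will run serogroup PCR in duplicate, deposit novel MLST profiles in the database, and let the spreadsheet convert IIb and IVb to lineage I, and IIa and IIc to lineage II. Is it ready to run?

That conversion makes me pause. One sign decides the category, even for genotypes nobody has described. If something else in this setting gives the same sign, I will count it without ever seeing it.

I remember that injured muscle fibres are scored as dead when blood antibody gets in. In mice with reduced autophagy, many take it up and apparently live. Nobody knows why they leak, but the death count is inflated all the same.

My stain is the IIb band, and my inflated count would be lineage I. The spreadsheet cannot even return lineage III, so the summary would imply its absence whatever lives in those drains. Duplicates would simply agree.

Lineage III can carry ORF2819, the gene behind that band, and it can be common in packinghouses. A novel profile doesn't prove lineage III, but it is reason enough to amend the plan. Established types will keep their known lineages, and those sharing six alleles with a member of an established clonal complex will normally take its lineage. For singletons, I will align the seven concatenated sequences and build a neighbor-joining tree with references from all four lineages, requesting genomes where support is poor. The tree will fill the lineage column, with the PCR pattern recorded separately.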